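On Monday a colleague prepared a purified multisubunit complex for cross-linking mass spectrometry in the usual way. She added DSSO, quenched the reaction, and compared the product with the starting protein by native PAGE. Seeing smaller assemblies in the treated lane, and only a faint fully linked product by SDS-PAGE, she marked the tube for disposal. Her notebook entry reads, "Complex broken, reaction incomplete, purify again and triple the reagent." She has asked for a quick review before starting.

Neither conclusion follows yet. Electrophoresis can itself separate a loosely associated complex after DSSO modification, so those smaller assemblies may not exist in the tube. The evidence for this behavior is limited and the breakage could be real, but two column runs cost less than a purification.

She should inject the quenched sample and the starting protein onto the same size-exclusion column, at comparable concentrations in physiological buffer. The column must distinguish the complex from species of half and double its mass. If the peaks coincide, she can collect and digest, whatever the gel showed. If there are additional peaks, she should save the cleanly separated intact fractions, and purify again only if those are insufficient. A control that falls apart on the column calls for a different solution measurement at the working concentration.

I would also hold off on tripling the reagent. A faint fully linked band is expected when subcomplexes meet at a narrow contact or one without suitable lysines, and more DSSO cannot supply missing attachment sites.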